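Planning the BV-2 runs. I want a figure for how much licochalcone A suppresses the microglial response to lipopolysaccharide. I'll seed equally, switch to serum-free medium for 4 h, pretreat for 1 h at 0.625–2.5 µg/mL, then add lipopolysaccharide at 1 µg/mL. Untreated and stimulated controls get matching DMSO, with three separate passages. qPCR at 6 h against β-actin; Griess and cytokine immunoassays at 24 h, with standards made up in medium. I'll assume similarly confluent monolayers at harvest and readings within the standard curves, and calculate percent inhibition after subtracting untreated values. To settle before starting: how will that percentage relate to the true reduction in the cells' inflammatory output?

The percentage measures inflammatory suppression only if treated wells contain a comparable number of functioning cells. Licochalcone A can be cytotoxic, and serum-free medium increases its free concentration. However, 0.625–2.5 µg/mL corresponds to about 1.8–7.4 µM, below the tens of micromolar at which marked toxicity would usually be expected. For cell loss alone to mimic 50% inhibition, roughly half the cells would have to disappear or stop functioning early in the incubation. That fits poorly with similarly confluent monolayers. Confluence could conceal a difference of perhaps 10–20%, which matters for a weak effect but would not explain a strong one. The 6-hour, actin-normalized transcripts provide a check largely independent of cell number, and a parallel viability reading would tighten the estimate.

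Assay interference is also conceivable because the compound is yellow. It absorbs little near the Griess wavelength of 540 nm, however, and immunoassay washes remove it before detection. Standards in medium account for the main matrix effects, so any remaining bias should be small.

The percentage should therefore approximate the true reduction in lipopolysaccharide-induced output under these conditions. It is calculated as 100 × [1 − (treated − untreated)/(stimulated − untreated)], within each passage and separately for each mediator. Nitrite and cytokine values describe net accumulation over 24 hours, whereas qPCR, calculated from linear relative expression, describes transcript abundance at 6 hours. Those figures need not match, so each should be reported with its dose and time. The runs can proceed as planned.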